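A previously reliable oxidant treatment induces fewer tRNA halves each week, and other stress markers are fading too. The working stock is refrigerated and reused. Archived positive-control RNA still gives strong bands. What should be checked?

Check the oxidant first, because the reused stock is probably losing potency. Several stress markers fading together suggest a weaker treatment, and the strong archived control shows that detection still works.

Treat the same batch of cells with the old stock, a fresh preparation from an unopened bottle, and vehicle, at your usual dose and time. Measure halves and one rapid marker, such as eIF2α phosphorylation. If fresh oxidant restores both, discard the old stock.

For hydrogen peroxide, keep the concentrate cold and dark, and dilute it immediately before use. You can check its concentration at 240 nm in a quartz cuvette, where 10 mM reads about 0.44 over 1 cm. Arsenite can slowly oxidize to arsenate, so make it fresh or freeze single-use aliquots. Aliquot diamide or menadione too, and protect them from light.

If fresh oxidant also fails, suspect the cells. Compare them with an early-passage thaw and test for mycoplasma, replacing the culture if it is positive or the thaw responds better. Should both cultures respond poorly, check whether density, medium or serum lot has changed. Denser cultures clear peroxide faster and pyruvate scavenges it, so fix the cell number and treatment volume, use pyruvate-free medium, and try half, usual and double doses.

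Flag the recent experiments as well, since their effective doses may differ, and repeat any that you need to compare across weeks.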